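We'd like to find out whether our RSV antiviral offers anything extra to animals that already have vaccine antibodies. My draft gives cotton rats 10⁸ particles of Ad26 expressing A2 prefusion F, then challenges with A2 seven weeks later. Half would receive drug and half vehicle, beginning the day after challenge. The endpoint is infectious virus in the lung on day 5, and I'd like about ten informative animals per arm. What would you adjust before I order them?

Drop the vaccine to 2×10⁵ particles and challenge with 10⁵ pfu of RSV B Wash 18537. As drafted, virtually all your seropositive vehicle animals will be plaque-negative, so even an excellent drug would look useless. Going up tenfold on A2 won't restore lung virus, and tends to inflame the alveoli in every group.

You need both changes, since B Wash seldom gets through at 10⁶ particles or higher. At 2×10⁵, about half of vaccinated animals end up with antibodies plus culturable virus without treatment. At 6×10⁵, only around a fifth do.

First confirm in cell culture that your compound inhibits B Wash. Vaccinate once intramuscularly, measure antibodies at week 7, and randomize seropositive animals to drug or vehicle, stratified by titer. Challenge intranasally, including mock-vaccinated controls, and harvest on day 5. Compare all randomized animals, plaque-negative ones included, because the drug may be what cleared them.

Order about twenty vaccinees per arm, plus controls, and frame the result as added benefit under marginal vaccine immunity.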